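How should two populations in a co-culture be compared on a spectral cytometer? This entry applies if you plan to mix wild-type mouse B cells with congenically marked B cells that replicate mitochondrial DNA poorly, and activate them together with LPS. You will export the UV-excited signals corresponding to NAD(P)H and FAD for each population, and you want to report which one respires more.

The detectors collect light from the cofactors present in each cell, which reflects their amounts and redox state. Sudden respiratory inhibition builds up NAD(P)H and lowers FAD/(NAD(P)H+FAD). A lasting replication defect can instead leave NAD(P)H close to its resting value, giving the weaker respirer the higher ratio. Experience is mixed across labs, so test which way your populations separate.

Include an unstimulated mixture. Equilibrate samples without glucose for 45–60 minutes at 37 °C and 5% CO2, then acquire at 20–22 °C. Use live-cell medians from gates matched for subset and scatter. Add 10 µM oligomycin and reread. Run separate aliquots with 10 mM glucose, which may shrink the difference.

- If activated wild-type cells gain no NAD(P)H, check the dose, activation and viability.
- If both populations gain it, do not diagnose a defect from their ratios.
- If mutants start no higher in ratio, do not apply a reversed reading.
- If activated mutants start higher and only wild-type cells respond, suspect a defect, separate the populations and measure their oxygen consumption.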